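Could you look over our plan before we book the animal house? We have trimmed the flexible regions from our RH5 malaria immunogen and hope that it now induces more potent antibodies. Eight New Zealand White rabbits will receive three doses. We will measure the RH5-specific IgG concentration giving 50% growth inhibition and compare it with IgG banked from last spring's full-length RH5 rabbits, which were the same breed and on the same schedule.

Book a fresh full-length group as well. Even with an identical vaccine, potency per microgram can differ two- to threefold between cohorts, and rerunning banked IgG cannot remove that. Evidence is sparse, but matching breed and schedule has not been shown to help.

Randomize one delivery among trimmed RH5, full-length RH5 and negative controls, immunize them concurrently, and take your potency ratio from those vaccine groups alone. Keep the banked IgG as a separate check. Disagreement with its old values suggests drift or damage, while disagreement only with the fresh full-length group suggests cohort or lot.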